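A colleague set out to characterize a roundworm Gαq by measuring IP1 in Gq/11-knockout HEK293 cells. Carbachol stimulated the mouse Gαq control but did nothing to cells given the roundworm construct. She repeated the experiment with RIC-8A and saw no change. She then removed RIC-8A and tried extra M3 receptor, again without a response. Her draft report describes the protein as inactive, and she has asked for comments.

None of her dishes contained RIC-8A and extra M3 at the same time. For a nematode Gαq, each can be useless alone while the pair restores a response, possibly because folding and receptor coupling are both limiting. Her mouse control needs neither, so it cannot exclude this. She should transfect all three plasmids, rerun the earlier conditions alongside, and give each a control without Gαq. Success with the pair is inconsistent across labs, so she must check for dose-dependent signal above control in three transfections. If everything remains flat, she should inspect expression and localization before writing "inactive".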